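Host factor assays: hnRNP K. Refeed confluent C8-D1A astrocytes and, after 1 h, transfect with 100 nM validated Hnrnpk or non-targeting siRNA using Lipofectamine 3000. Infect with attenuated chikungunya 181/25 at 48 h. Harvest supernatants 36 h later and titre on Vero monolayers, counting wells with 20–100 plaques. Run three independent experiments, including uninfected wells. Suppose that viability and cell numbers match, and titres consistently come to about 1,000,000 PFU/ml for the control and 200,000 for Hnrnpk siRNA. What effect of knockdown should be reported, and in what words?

Matching viability and cell numbers mean that the lower titre is not explained by having fewer cells to make virus, and the non-targeting control shares the transfection treatment. Confluent astrocytes may take up siRNA less efficiently, but incomplete knockdown would tend to understate the effect, and the difference held across three independent experiments. The ratio is 200,000/1,000,000, or 0.2. Supernatant titres measure infectious output without identifying which step is affected.

Report: "Hnrnpk siRNA reduced infectious chikungunya 181/25 yield from C8-D1A astrocytes about fivefold (80%, or 0.7 log10) at 36 h after infection relative to non-targeting siRNA, without reducing viability or cell number, consistent with a proviral role for hnRNP K."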